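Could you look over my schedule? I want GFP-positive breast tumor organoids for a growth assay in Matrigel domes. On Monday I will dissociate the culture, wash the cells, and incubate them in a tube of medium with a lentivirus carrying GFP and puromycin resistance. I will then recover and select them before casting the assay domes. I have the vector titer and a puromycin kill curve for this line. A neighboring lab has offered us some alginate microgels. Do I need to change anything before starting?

Transduction depends on what lies between the vector and the cells at the time of exposure. When lentivirus is added above set Matrigel, almost none of the organoids become labeled. In that situation, casting them in a 1:1 mixture of Matrigel and 0.5 wt% alginate microgels makes most of them reachable.

Your cells meet the vector in a tube, before any gel surrounds them. There is no matrix barrier to overcome, so the microgels would offer no labeling advantage. Keep your schedule and your ordinary domes.

1. Try a few vector doses on the washed cells, and keep one aliquot free of vector.
2. Wash after exposure and allow a few days for recovery and expression.
3. Apply puromycin at the concentration from your kill curve, and confirm that the unexposed cells die.
4. Check fluorescence in the survivors, then embed them at your normal density.

Once the organoids form, look at how many cells in each are green. Suspension transduction followed by selection is also the appropriate route when you want uniform labeling.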